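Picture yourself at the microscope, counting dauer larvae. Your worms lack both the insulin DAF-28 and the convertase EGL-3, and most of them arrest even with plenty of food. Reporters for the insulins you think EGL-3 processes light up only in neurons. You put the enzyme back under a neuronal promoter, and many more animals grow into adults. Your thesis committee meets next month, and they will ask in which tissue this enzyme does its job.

Before you answer "neurons," try the gut. Convertases pass through the secretory pathway, so they may meet their substrates after release. In this assay, intestinal enzyme can rescue at least as well as neuronal enzyme. Your result shows only that neurons are an adequate source.

So build intestinal lines, and muscle lines too, since muscle normally lacks EGL-3. Even muscle may rescue, which makes non-transgenic siblings your negative control. For each line, calculate (M − T)/(M − B), using the dauer frequencies of the double mutant, M, the transgenics, T, and the daf-28 single mutant, B. Compare expression levels before you rank anything.

Now comes the experiment your committee needs. In the daf-28 background, remove endogenous EGL-3 from neurons, from intestine and from both, and see which loss brings the dauers back. Support that with single-copy rescue.

I should warn you that the evidence for distant rescue is thin, and cleavage outside cells is only inferred. Labs get different answers for unknown reasons, and other phenotypes are rescued fully from particular neurons and not from gut. Let your own plates decide.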